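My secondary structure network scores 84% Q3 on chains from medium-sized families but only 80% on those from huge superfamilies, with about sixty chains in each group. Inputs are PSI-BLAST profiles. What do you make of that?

The gap is suggestive, but I'd confirm it before changing anything. Per-chain Q3 typically has a standard deviation of 7 to 10 points, giving your four-point difference a 95% margin of about three points, or more if the chains are related. Bootstrap by superfamily to check.

Deeper families usually predict better, so if the gap holds, I'd consider these causes in order:

1. The profiles may be drifting or getting diluted. In huge superfamilies, later rounds bring in remote sequences that can align poorly or differ in local structure, washing out the query's signal. Try two iterations, an inclusion E-value of 0.00001 and at least 70% query coverage. Stacking the log-odds profiles from rounds 1 and 2 can also help by preserving the signal from close relatives.

2. The groups may differ structurally. Strands are harder to predict than helices, so compare chains matched for strand content and length. If the gap disappears, your profiles are probably fine.

3. The search may be filling its hit limit with close relatives. If counts sit at the cap, raise it or search UniRef50 to recover diversity.

Check strand content and hit counts first, since that takes minutes. Then score all 120 chains using profiles saved after each iteration, because early rounds aren't better in every setup. If the superfamily group peaks early and declines while the other holds steady, drift or dilution is the likely cause.

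Choose new settings on separate validation chains and retrain with matching profiles. If nothing helps, try HHblits profiles or ProtT5 embeddings.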